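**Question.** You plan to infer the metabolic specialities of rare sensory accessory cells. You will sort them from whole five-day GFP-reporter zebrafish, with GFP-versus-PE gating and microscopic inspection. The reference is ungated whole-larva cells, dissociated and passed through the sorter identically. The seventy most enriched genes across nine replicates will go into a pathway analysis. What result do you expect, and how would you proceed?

**Model answer.** Handling stress is the familiar concern, but both samples undergo the same treatment, so much of it should cancel.

More important is that cell identity rests on one label applied to a very diverse mixture. Labels are often shared by populations that nobody examined, whose activities are then ascribed to the intended cells. Thus a genetic driver for Merkel touch cells in mouse skin can label mostly other cells in the mouth, and their pressure responses pass for Merkel responses.

Here the extra population may be digestive cells, admitted by autofluorescence or weak reporter expression. Their dominant transcripts stand well clear of background and are made nowhere else, so even slight co-sorting can give large ratios. Modestly expressed target genes are compressed towards no enrichment. The analysis may therefore wrongly announce that accessory cells specialise in protein digestion.

Although it is not inevitable, pancreatic enzymes can outrank both true markers and stress genes despite gating and inspection, and the top seventy may miss the real markers entirely. I would first assay a trial sort by qPCR for trypsin, elastase and chymotrypsinogen. If they were enriched, I would remove the viscera or require a second label. I would then set the list's depth from known, tissue-restricted markers, and accept a pathway only after locating its key transcripts in accessory cells by in situ hybridization.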